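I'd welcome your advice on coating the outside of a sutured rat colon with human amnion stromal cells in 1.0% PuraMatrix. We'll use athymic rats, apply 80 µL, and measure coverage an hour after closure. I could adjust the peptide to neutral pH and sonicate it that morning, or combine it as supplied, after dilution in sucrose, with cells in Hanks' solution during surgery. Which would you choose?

Rejection of human cells is what most colleagues will ask about, but it should matter little over one hour in athymic animals.

I would think instead about where the coating solidifies. An adjustment made for the cells' comfort can use up a material's chance to set against the tissue. Grinding it fine afterwards probably leaves particles that movement can carry away.

Your morning preparation fits that description. Base turns PuraMatrix into compact clumps and increases stromal cell death. The sonicated version spares the cells and adheres to a slide, yet barely any survives an hour on a beating heart. Bowel moves differently, so loss there is a suspicion, but poor coverage could wrongly persuade you that the site can't be coated.

Choose mixing during surgery, without neutralizing. Amnion stromal cells tolerate the acidic mixture for an hour. Make 32 µL of 2.5% stock up to 40 µL, with about 10% sucrose, gently add 40 µL of cells in Hanks' solution, and apply promptly. Pilot this with labeled cells, inspecting both the coat and the underlying bowel an hour after closure.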